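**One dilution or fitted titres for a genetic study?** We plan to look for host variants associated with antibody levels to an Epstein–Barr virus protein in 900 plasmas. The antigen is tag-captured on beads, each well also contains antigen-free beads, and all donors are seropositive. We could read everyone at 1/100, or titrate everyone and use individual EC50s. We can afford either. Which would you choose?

**Best answer:** People will warn you about sticky plasma, but your antigen-free beads let you account for nonspecific bead binding in each well.

Look instead at what the two options retain. One keeps the size of the response, while the other locates a point relative to that response's own peak. Whenever peaks differ between subjects, the second kind of measure drops a source of variation, however carefully it is fitted.

For you, antibody level is the trait, and the discarded variation may be much of it. Donors with low plateaus would score too well against those with high plateaus, and a variant that mainly affects height could go undetected after all that pipetting.

I would lean towards 1/100. It may lie near the top of most curves, but those tops can be orders of magnitude apart in bead serology. A single reading can consequently agree with an independent assay much better than EC50 does. Why the tops differ is unknown, and support comes from a single format, so confirm it first.

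Titrate a weak-to-strong subset through eight fourfold dilutions from 1/25 and plot the curves without rescaling. If the plateaus spread widely, compare log(antigen-bead signal / empty-bead signal) at 1/100, and the area under the curve, with an independent quantitative assay by Spearman correlation. Dilute further if strong samples pile up at one ceiling. Provided that the single reading matches the area's performance, run all 900 that way, with a positive pool titrated on each plate.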